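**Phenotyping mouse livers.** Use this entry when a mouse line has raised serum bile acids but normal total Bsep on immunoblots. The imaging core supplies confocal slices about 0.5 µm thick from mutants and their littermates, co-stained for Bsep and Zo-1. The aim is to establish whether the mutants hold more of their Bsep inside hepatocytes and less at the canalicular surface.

1. Choose perpendicular profiles with two resolved, matching Zo-1 peaks, because these place membrane within the slice.
2. Sum Bsep across 0.5 µm centered on each peak to represent membrane.
3. Disregard the canalicular center. It may contain lumen or microvilli, which probably weakens scores that include it.
4. Divide by Bsep summed bilaterally over the adjacent outer 0.5 µm and a deeper 1 µm, where internalized protein appears. Lower ratios suggest internalization.
5. Validate against known retrieval before comparing genotypes mouse by mouse, because this approach comes from rat liver.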